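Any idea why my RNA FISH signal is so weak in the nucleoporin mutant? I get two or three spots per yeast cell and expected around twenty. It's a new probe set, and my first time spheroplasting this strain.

My best bet is incomplete spheroplasting, which keeps probes out, with the untested probe set next. The quickest way to separate them is to hybridise wild type and mutant side by side with both the new set and one known to work. If both sets are weak, suspect the cell preparation. If only the new one is weak in both strains, suspect the probes. If only the mutant is weak, suspect its digestion or real biology.

Patchy signal, with a few good cells among many blank ones, suggests underdigestion. Fix in about 4% formaldehyde for 30 to 45 minutes, then digest with your usual zymolyase or lyticase at 30°C in 1.2 M sorbitol phosphate buffer with vanadyl ribonucleoside complex. Check every five minutes and stop when roughly 80% of cells are phase dark. Ghosts and ragged cells mean you have gone too far, which also loses RNA. Spin gently, around 400 g, and leave in 70% ethanol overnight. Taking three digestion times from one fixed batch will save you a repeat.

Uniformly dim spots point more towards the probes or stringency. Confirm that the set is antisense and matches your filters, and ideally contains 30 to 48 oligos. For 20-mers, start with 10% formamide in 2x SSC overnight at 30 to 37°C, and try about 60, 125 and 250 nM probe. Count from z-stacks through the whole cell at 0.2 to 0.3 µm steps, because a single plane misses most spots.

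The low count could also be real. Nucleoporin mutants can retain mRNA in the nucleus, where many transcripts merge into a few foci or get degraded. Bright spots in or beside the DAPI signal would fit, and oligo(dT) FISH will show whether there is a general export defect.

If it is still unclear, run RT-qPCR on both strains. Normal transcript levels suggest a detection problem or clustering, while a matching drop means there really is less RNA.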